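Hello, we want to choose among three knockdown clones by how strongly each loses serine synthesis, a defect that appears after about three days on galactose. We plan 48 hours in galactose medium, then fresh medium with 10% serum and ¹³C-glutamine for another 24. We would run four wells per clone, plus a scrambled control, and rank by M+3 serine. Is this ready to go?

Your plan keeps the tracer within the cells' accustomed diet, even though that nutrient is only a minor supplier of the pathway. Whenever the control itself takes up little label, degrees of impairment have to be read within a very narrow range, and noise can decide their order.

Glutamine contributes little label to 3-phosphoglycerate, from which serine is made. Your medium change also disturbs the cells, and the fresh serum brings unlabeled glutamine. Partial and severe defects could look alike, and you might keep the wrong clone.

I would change the labeling before you start. You can trace with glucose even though you grow on galactose, because the established block can survive so brief an encounter. Leave the cells unlabeled for 72 hours, then pipette a little concentrated [U-¹³C₆]glucose into each well without removing anything. Use the lowest dose that labels 3-phosphoglycerate well in a pilot, and quench separate sets at 10 and 30 minutes. Rank on M+3 phosphoserine and serine, dividing by the 3-phosphoglycerate fraction as an approximate correction if that differs among clones.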